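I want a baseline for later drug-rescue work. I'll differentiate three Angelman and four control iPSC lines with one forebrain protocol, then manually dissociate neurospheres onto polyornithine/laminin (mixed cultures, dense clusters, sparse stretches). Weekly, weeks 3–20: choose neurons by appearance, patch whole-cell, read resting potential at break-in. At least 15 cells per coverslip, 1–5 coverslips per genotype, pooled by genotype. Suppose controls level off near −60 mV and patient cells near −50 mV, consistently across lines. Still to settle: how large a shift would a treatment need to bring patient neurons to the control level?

The final number begins as a voltage across the membrane of a neuron that has survived dissociation, attached and been chosen by eye. Cells buried in clusters or lacking a convincing neuronal shape are left behind. For this selection to create a 10 mV gap, it would have to differ systematically by genotype. If two recognizable cell types differed by 20 mV, for example, their sampled shares would need to differ by 50 percentage points. With the same protocol and selection criteria, and a gap that recurs across three patient and four control lines, that is unlikely. Selection mainly limits the conclusion to accessible, neuron-like cells.

The voltage next passes to the pipette, where some current escapes through the seal. As a rough example, a 1 GΩ cell with a 10 GΩ seal reads about 9% less negative than its true potential. Leak could therefore alter the gap somewhat if the genotypes differ in input resistance, but producing all of it would take consistently poor seals or a large resistance difference. Logging both resistances covers this. Reading at break-in leaves little time for dialysis, and the liquid junction potential adds essentially the same offset to both groups, so it cancels on subtraction.

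Finally, the readings are pooled. This hides line identity and gives more weight to heavily sampled lines, but it can barely move the means when the lines agree. The relevant weeks are those after the values level off, since earlier recordings would mix developmental change into the baseline.

A treatment would therefore need to hyperpolarize patient neurons by about 10 mV, from −50 to −60 mV, with a 5 mV shift representing roughly half rescue of this measure. The comparison should use vehicle-treated patient and control cultures of the same plateau age, recorded with the same solutions and selection criteria.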